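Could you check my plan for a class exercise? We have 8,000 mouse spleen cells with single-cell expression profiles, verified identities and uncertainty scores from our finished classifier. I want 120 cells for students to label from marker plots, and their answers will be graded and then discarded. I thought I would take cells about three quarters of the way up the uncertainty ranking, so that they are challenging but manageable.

Go ahead with those cells. Drawing from around the 75th percentile causes trouble when the labels will train a classifier. There it can do worse than random selection, and you would remove doublets separately and label the most uncertain cells. Your students' answers never reach a model, so there is no training to harm, and moderate difficulty is a sensible aim. Take the 120 cells nearest that rank, then look through their marker plots to confirm that each is answerable, since people and classifiers can find different cells hard.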